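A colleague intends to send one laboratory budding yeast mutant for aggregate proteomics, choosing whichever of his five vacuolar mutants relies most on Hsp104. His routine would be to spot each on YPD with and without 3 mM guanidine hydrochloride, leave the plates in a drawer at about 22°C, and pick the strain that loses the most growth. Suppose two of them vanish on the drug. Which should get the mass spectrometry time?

A faint spot on a guanidine plate reflects everything the drug does to the cells at that temperature. Near 22°C on rich agar, 3 mM inhibits even wild-type laboratory yeast and can prevent colonies altogether, whereas at 30°C it barely affects growth. Since Hsp104 is dispensable for normal growth, two blank rows from the drawer would not justify choosing either mutant.

His drug-free plates are worth keeping, but they cannot show whether the parent would have vanished too. He could spend the proteomics budget on a strain with no special need for Hsp104.

The most important revision is to incubate at 30°C. He should spot serial dilutions of the parent and all five mutants on YPD with 0 and 3 mM drug, added from a stock in water, and incubate the plates together. Each strain is then scored against its own untreated spots, with the parent expected to look nearly normal. Mutants that lose clearly more growth than the parent go on to an HSP104 deletion test, and he should submit the one whose defect that deletion reproduces most strongly.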